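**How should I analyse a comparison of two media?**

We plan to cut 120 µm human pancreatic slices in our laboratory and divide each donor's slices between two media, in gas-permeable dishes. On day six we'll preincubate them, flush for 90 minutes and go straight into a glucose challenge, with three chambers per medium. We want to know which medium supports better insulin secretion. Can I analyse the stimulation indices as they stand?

**Best answer**

Most people would worry about variation between donors, but each of yours supplies both groups.

A subtler issue is that you're judging function in tissue that has been through a blade. Cells can spend some time below their best after rough treatment. Pancreatic slices respond poorly to glucose on the day of cutting, even after washout, which is why baselines should follow about 24 hours of well-oxygenated culture.

That problem requires a recent insult, however. Your slices will be six days past cutting, with no shipment in between, so they need no further recovery period.

Go ahead. Divide each fraction's insulin by its chamber's mean basal value, take the area under the curve, and average the three chambers. Then compare media in a paired analysis, with donors as the replicates.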